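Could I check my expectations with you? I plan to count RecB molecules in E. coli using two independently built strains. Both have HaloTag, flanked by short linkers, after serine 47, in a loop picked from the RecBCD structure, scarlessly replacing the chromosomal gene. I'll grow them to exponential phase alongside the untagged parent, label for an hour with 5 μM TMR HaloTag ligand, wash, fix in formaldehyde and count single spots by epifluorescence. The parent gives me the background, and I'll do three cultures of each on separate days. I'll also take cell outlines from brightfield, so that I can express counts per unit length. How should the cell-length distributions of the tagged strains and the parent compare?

Cell length reflects the balance between growth and division, so the tag would have to disturb one of those to shift it. The obvious worry is that a roughly 33 kDa insertion could stop RecB folding or assembling with RecC and RecD. Cells that cannot repair spontaneous chromosome breaks grow poorly and accumulate dead or abnormal cells, which would make your counts unrepresentative. However, HaloTag folds as a compact domain, and you have put it on linkers in a loop chosen from the structure, under native expression. Serious disruption is possible but unlikely with that design.

Labelling and fixation could also alter length, but an hour with TMR ligand is generally well tolerated, and any fixation shrinkage should affect the identically treated parent equally. Brightfield outlines don't depend on the fluorescence, so labelling efficiency won't bias them.

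It is worth asking what you would see if the fusion were inactive. RecBCD is itself needed to induce SOS after double-strand breaks, so its loss need not produce dramatic filamentation. Normal lengths are therefore reassuring, but sensitivity to nalidixic acid or UV, compared with the parent and a recB deletion, is a sharper test of function.

I expect both tagged strains to have essentially the same length distribution as the parent and each other. At matched medium and density, you should see a few micrometres per cell, a roughly twofold spread from the cell cycle and a similar small tail of longer cells. Expressing counts per unit length is reasonable as planned.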